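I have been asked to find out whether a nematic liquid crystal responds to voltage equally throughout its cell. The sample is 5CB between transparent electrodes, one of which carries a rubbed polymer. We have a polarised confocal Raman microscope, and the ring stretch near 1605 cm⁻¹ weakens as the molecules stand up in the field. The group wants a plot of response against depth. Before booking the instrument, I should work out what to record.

My first thought was to divide the off peak by the on peak at each height. But switching changes the refractive index, which moves and distorts the focus even with the stage still. That alters the signal differently at each depth and voltage, so the ratio could imitate an anchoring effect.

Above all, I need a reference from the same sampled volume. I will include the polarisation-insensitive 625 cm⁻¹ band of 5CB in every spectrum. To verify it, I will rotate the laser polarisation on a uniformly aligned, untwisted cell. It should stay flat while the ring stretch oscillates, or the correction fails.

I will focus through a thin coverslip with a small pinhole, around 25 µm, since thick glass blurs the layers together.

To find the interface, I can put roughly 1 mM [Fe(bipy)₃](BArF)₂ in a 0.5 µm PMMA alignment layer. With 532 nm excitation, its 1486 cm⁻¹ band peaks at that surface, and an intensity change on switching reveals a focus change. It sits outside the liquid crystal, so I won't normalise to it.

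With polarisation along the rubbing direction, I will measure the ring stretch S and the reference N at each depth, field off and on, then calculate:

R = (S_off/N_off)/(S_on/N_on).

The raw ratio is R times N_off/N_on, so I will plot that optical factor too. Its size in other cells is no guide to mine.

I will compare R between depths with propagated errors, including the noise in N. A gap that disappears was optical, and only one that remains supports different reorientation. Field-off S/N will tell me separately about initial ordering. Field-on spectra at 0° and 90° should coincide if the molecules point along the viewing axis.

Even if R is flat, I cannot exclude an anchored layer thinner than my depth resolution.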